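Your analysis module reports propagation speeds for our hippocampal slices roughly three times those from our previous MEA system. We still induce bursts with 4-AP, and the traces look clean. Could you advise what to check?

A consistent threefold difference with clean traces most likely comes from a geometry or timing setting, although I can't confirm that without your files. I would check these in order:

1. Confirm the electrode pitch, units and channel map. Using 300 µm for a 100 µm array would triple every speed.
2. Check that the analysis sampling rate matches acquisition. A recording of known length should display the correct duration.
3. Match the timing method and filters between systems. Burst onset, field potential peak and first spike can give very different delays.
4. Compare how speed is calculated. Bursts in 4-AP can start at several sites, and nearly simultaneous arrivals inflate averaged local speeds. Fit arrival time against distance along the cell layer, using events with one origin and excluding electrodes outside the tissue.

The quickest test is to calculate one burst's speed by hand from two well-separated electrodes, using the physical spacing and a verified time axis. If you get your old value, the analysis is responsible. If you get the new one, compare bath temperature, flow, potassium, magnesium and 4-AP concentration between rigs. Wider electrode spacing can also make complex waves look smoother and faster, so if the new array is coarser, downsample an old recording to match and see whether its speed rises.

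If the gap remains, send support a short raw recording from each system, with the array layouts, settings and software version.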